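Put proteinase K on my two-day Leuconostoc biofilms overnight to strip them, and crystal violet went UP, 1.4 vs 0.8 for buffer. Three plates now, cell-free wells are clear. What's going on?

Proteinase K can raise staining, possibly by loosening cells without detaching them, so the film takes up more dye. Something else probably holds yours together. Leuconostoc matrix is largely dextran, especially on sucrose, though extracellular DNA may also be a scaffold. Alternatively, digestion collapses the matrix onto the plastic while your slimier controls slough off, or freed cells resettle overnight.

Run one plate with untreated starting film, matched buffer, active enzyme and boiled enzyme, photographing before and after gentle washes. If buffer wells lose patches, it's retention. Darker staining without that loss suggests dye uptake. If boiled enzyme also raises the signal, suspect added protein or stock additives such as SDS. To limit resettling, try 100 µg/mL for two hours at 37 °C.

For stripping, try dextranase at around 10 U/mL, pH 6, and separately DNase I at 100 µg/mL with magnesium and calcium, even on two-day films. If staining stays ambiguous, scrape and compare microscope cell counts.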